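# Control pore hydration when comparing lipid entry

In Martini3 with an elastic network, a calcium-free potassium channel pore that usually dewets atomistically stays wet. Expect a few lipid beads, mostly headgroups, amounting to roughly half or less of the lipid present in atomistic block by tails. Membranes differ in lipid entry while this pore is wet, but excluding water sharply raises entry and practically erases the difference. Simply solvating and comparing membranes can therefore suggest a composition effect that holds only in the wet pore.

The Martini3 and atomistic setups are not like for like, since resolution, electrostatics and restraints all differ. The network may keep the pore wet by preventing narrowing, or Martini3's water and interaction parameters may be responsible.

Either way, your best bet for representing a dewetted state is a water-excluded pore, with the wet pore as its control. If your pore may dewet, compare its water and lipid counts with atomistic data for the same state. If both stay wet, the usual setup suffices; if only the atomistic pore dries, follow these steps.

1. Build every membrane with a wet and a dry pore, keeping other settings identical.

2. One workable drying method is to remove cavity water and repel water beads from a sphere centred on a ring of pore-lining backbone beads. Use V = ½k(R − r)² at distances r < R from the centre, and zero elsewhere. Start with R = 1.1 nm, and tune R and k until only the cavity stays dry.

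3. In GROMACS, use a spherical flat-bottomed restraint with a negative radius and water reference coordinates at the centre. The sphere does not follow the protein, so restrain the backbone in both conditions (1000 kJ/mol/nm² for equilibration, 1 kJ/mol/nm² for production) and check alignment.

4. Sample tens of microseconds per condition, taking error bars from independent replicas.

5. Count water, headgroups, tails and distinct lipids in a cylinder fitting your pore, such as 1 nm in radius and extending 2 nm from the innermost filter residue toward the cytoplasm. Multiply beads by about four to estimate water molecules or lipid heavy atoms.

This behaviour holds for calcium-free Aplysia BK with intersubunit elastic bonds, whose wet pore admits less lipid from 3:1 POPE:POPS than from POPC. Add pure POPE before attributing that difference to charge. The calcium-bound pore generally stays wet at both resolutions, so ordinary solvation suits it. Check before relying on this in other channels, networks or mixtures.

Forced drying may create a void that any lipid fills, hiding a difference that natural dewetting would preserve. By default, pair wet and dry runs for a dewetting pore and report the composition effect separately for each.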